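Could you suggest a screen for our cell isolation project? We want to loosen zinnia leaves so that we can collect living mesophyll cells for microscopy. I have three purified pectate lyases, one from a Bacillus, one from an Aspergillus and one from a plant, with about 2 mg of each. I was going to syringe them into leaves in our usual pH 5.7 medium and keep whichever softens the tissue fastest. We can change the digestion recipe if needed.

Since your recipe is flexible, find out what pH each enzyme prefers before choosing. Screening only at 5.7 could eliminate an excellent alkaline enzyme.

Mix 10 µL of desalted protein with 190 µL of 0.2% polygalacturonate and 0.1 mM calcium chloride in 50 mM buffer. Use overlapping acetate, MES, Tris and glycine series from pH 3.8 to 10. The steepest blank-corrected rise at 235 nm identifies the buffer to dialyze that enzyme into. Stay away from phosphate, which takes calcium out of solution.

After spinning and confirming activity, inject 0.4 mg/mL of each with the same calcium level. Put its final dialysate and an inactivated portion in neighboring patches. Check for softening after five hours and then daily, counting dry, dead tissue separately. If dialysate alone does harm, dilute the buffer or bring its pH toward neutral, especially as you need living cells.

Keep your pH 5.7 comparison as well. This advice rests on few enzymes, so that will show whether it helps in zinnia. It also becomes the deciding test if your cells tolerate nothing else.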